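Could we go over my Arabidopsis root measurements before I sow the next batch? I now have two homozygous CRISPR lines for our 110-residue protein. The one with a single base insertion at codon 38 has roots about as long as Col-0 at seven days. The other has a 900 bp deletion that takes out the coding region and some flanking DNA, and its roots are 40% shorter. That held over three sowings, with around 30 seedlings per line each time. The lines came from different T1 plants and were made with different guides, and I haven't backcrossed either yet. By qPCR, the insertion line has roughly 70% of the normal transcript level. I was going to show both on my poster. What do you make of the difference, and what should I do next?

My best bet is that the short roots come from something besides losing your protein. The deletion may disturb a neighbouring gene, or that line may carry an unrelated mutation or T-DNA insertion. Alternatively, the insertion allele may retain function through its first 37 residues, a downstream start or altered splicing. Its 70% transcript level doesn't settle this, since frameshifted transcripts often escape decay.

1. Check the annotation for neighbouring promoters, UTRs and noncoding RNAs within the deletion, then measure the neighbours by qPCR in roots. Sequence the insertion line's cDNA and look for downstream in-frame starts.
2. Backcross both lines to Col-0, selecting against Cas9. Measure and genotype about 100 deletion F2 seedlings. If short roots separate from the deletion, another mutation is responsible.
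3. Transform the deletion line with the genomic gene, including about 2 kb of promoter, alongside a version with all in-frame starts removed. Rescue by only the intact version implicates the protein, while rescue by both points to the RNA or another element in the fragment. If it is the protein, test whether the exact insertion allele also rescues. Leave it untagged, since even a small tag may inactivate a short peptide and make the allele look null.
4. If that remains ambiguous, make a deletion confined to the coding sequence.

For the next sowing, use seed from parents grown together, with all three genotypes on each plate, since seed batch effects survive repeated sowings.

Do show both lines on the poster, describing the phenotype as specific to the deletion line, with its cause still under test. Call the insertion a frameshift at codon 38, as it may not be a knockout.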